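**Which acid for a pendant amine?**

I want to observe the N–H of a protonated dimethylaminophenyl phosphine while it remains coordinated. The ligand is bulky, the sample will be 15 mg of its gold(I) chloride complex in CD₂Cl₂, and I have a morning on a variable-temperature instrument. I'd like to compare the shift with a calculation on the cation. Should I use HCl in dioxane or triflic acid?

**Best answer.** This resembles cases in which acid strips a metal from its ligand. For that to happen readily, the metal has to let go easily, and an insoluble product helps to keep it off. Silver chloride complexes meet both conditions. With triflic acid they can give AgCl and a phosphonium salt, and cold HCl probably prevents this by holding silver as a soluble dichloride.

Your metal is gold, though. Its bond to phosphorus is much less labile, and acids with weakly coordinating anions are a workable, standard choice for such complexes. Triflate also suits your calculation, since it associates with the N–H less strongly than chloride does.

Take the triflic acid. Record the starting spectra, add one equivalent, and assign the N–H in the normal way, with a ¹H–¹⁵N HSQC.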